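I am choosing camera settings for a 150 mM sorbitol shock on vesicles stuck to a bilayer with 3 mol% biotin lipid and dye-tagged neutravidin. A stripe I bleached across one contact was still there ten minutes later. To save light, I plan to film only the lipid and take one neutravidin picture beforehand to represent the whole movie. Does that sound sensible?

Film both channels from the first seconds. Your stripe shows that bonds barely diffuse, but osmotic blisters stretch them, which pushes hard enough to move them aside unbroken. Your initial picture will quickly become outdated. With such crowded bonds, expect small, dark, linker-free holes near the edge and a mostly intact centre. Match these holes to lipid domes, then sum the background-subtracted neutravidin intensity over the adhered region. If the sum holds after bleaching correction, that supports displacement. Do check, because this has been established in relatively few vesicles.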